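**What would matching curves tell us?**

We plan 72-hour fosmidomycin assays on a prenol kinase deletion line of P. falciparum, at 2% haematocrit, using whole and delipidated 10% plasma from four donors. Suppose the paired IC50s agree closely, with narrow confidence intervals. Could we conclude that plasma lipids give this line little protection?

**Best answer**

A null result after removing one supply can mislead, because a remaining source may cover the loss. Ordinary parasites bypass fosmidomycin's block on isoprenoid synthesis by salvaging lipid, probably geranylgeraniol. Even 10% plasma protects them, and delipidation lowers their IC50 about threefold without ending salvage. Lipid-rich albumin doesn't end it either. You might therefore wonder whether both your arms would be protected.

However, salvaged prenols must be phosphorylated before use, and your line lacks the enzyme that does it. Leftover prenols have no way into the pathway.

So yes, take the agreement at face value. Summarise the donor ratios on a log scale and report little or no protection in this line.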